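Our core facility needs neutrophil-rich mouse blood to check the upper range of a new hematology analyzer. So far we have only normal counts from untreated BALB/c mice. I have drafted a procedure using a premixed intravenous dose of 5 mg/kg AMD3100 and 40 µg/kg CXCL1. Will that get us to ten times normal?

Replace the premix with AMD3100 alone, followed 20 minutes later by intravenous CXCL1. Your doses have been tolerated that way, but in one shot they can swiftly kill ordinary mice.

Your target is plausible. Spaced dosing gives about a 10- to 14-fold rise, with the second agent at best roughly doubling the count.

The safety evidence is scant and varies by lab, so it may not carry over to BALB/c mice. Confirm the new procedure in a few, staying with them after CXCL1 and applying agreed humane endpoints if they deteriorate.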